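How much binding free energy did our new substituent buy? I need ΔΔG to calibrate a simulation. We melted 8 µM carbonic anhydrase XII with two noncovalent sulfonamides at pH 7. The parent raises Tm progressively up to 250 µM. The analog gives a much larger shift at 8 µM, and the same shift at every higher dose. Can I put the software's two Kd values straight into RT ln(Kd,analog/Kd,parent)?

Refit the analog first. The software assumes that Tm keeps rising after saturation, but picomolar ligands can stall at one equivalent, perhaps because release is slow compared with heating. At a given Tm, the inferred Kd scales with free ligand, so the flat points drag the answer toward weaker binding. A tenfold error would hide about 6 kJ/mol of your gain.

Keep the parent's full fit. For the analog, verify the active enzyme concentration and add doses between 4 and 16 µM. With the unfolding enthalpy, heat capacity change and binding enthalpy fixed, make a ligand-depletion model pass through the unliganded Tm and the earliest saturated point. Display the later points without fitting them.

This remedy rests on narrow evidence, so test it before calibrating anything. Weaken binding by repeating at pH 5, using that condition's unfolding parameters, and convert both estimates:

Kd,int = Kd,obs / [(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

Here pKs and pKz are the pKa values of the sulfonamide and zinc-bound water. Agreement within roughly twofold supports using the anchored Kd. Otherwise, keep this pair out of your calibration.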